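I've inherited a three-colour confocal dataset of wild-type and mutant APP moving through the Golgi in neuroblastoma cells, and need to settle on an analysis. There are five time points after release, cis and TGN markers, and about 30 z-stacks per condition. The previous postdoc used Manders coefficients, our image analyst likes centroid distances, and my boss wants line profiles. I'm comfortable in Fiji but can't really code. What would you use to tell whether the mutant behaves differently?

I'd measure how much APP is in the Golgi over time as the main readout, and use Manders coefficients to ask whether it shifts from cis to TGN. Assuming these are intact Golgi ribbons, their folded shape makes centroids unreliable, while hand-picked line profiles invite selection bias.

In Fiji, outline each cell, subtract background and threshold the two marker channels in 3D using one automatic method throughout, such as Otsu on the stack histogram. Combine the masks and divide the APP intensity inside by the whole-cell APP intensity. Then use BIOP JACoP to get the fraction of APP overlapping each marker. Plot all three against time. A later rise in Golgi signal suggests slower ER export, a delayed shift towards TGN suggests slower transit, and a later fall suggests slower exit. The markers will partly overlap at confocal resolution, so read these as relative shifts.

Settle the settings on about ten stacks with the filenames blinded, then use the Macro Recorder and batch processing to repeat the steps with very little coding. Avoid projections, exclude saturated cells, check channel alignment and compare cells with similar expression.

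For statistics, average the cells within each independent experiment and use a two-way ANOVA for genotype and time, with experiment as a block. The interaction tests whether the time courses differ in shape. If all 30 stacks came from one experiment, treat the result as preliminary and aim for three repeats.

Centroid distances become the best choice if the cells were treated with nocodazole, because separate ministacks let you place APP on a scale from 0 at cis to 1 at TGN. An apparent stall in between can be newly arrived cis APP averaging with a TGN pool. That explanation may not hold in your cells, so check whether the stall persists once the ER has emptied. Line profiles through clear side-on regions will give your boss a good illustration either way.

Do find out which end of APP is tagged before interpreting late points. APP gets cleaved, so a difference could reflect processing as well as transport, and a western for the tag will help distinguish them.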